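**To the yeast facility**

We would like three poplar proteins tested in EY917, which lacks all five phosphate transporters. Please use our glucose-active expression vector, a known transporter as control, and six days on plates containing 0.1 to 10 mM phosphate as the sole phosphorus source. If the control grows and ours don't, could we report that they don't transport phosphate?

**Reply**

Glucose repression would be the usual concern, but your promoter is active on glucose.

My reservation is that you would infer no activity from one missing downstream response. Such responses have their own requirements, which an active sample may not meet. In Arabidopsis roots, for instance, a membrane lipid can rise greatly without attracting the fluorescent sensor meant to detect it, for reasons still unknown.

Your downstream response is growth, which probably requires a poplar protein to satisfy the whole phosphorus demand. Blank plates would therefore leave weak transport open, and your report might dismiss real transporters.

Such proteins can outgrow the empty vector when 1 mM glycerol-3-phosphate keeps the cells going. We suggest including it in precultures, washing, starving for four hours, and spotting on your phosphate series both with and without it. Add an empty-vector strain and zero-phosphate plates. A lead at about three days that depends on phosphate would suggest weak activity. Only if both series are negative should you report no detectable complementation.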